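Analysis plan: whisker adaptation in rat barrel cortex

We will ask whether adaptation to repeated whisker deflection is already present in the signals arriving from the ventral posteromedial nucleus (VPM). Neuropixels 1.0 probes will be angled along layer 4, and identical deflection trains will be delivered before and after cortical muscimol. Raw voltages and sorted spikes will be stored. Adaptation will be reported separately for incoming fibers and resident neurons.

Treating every strongly suppressed unit as cortical could mix VPM fibers into the cortical adaptation curve. Thalamic axons can fall to about a fifth of baseline under cortical muscimol, while local neurons fall almost to zero. Our classification will therefore rest on that remaining contrast, together with waveform shape.

Curation. Low amplitude, multiple peaks, broad spread or an automatic multiunit flag will not alone disqualify a cluster.

Waveforms. Up to 50,000 raw spike-band snippets per unit will be averaged over all channels, with sampling offsets corrected. We will view several milliseconds at a scale clipped near 5 µV. Candidates must show a fast spike and then a second peak exceeding 1 ms and 10 channels.

Suppression. Only units with stable waveforms in nearly silenced regions will be compared. We will tabulate each unit's rate under muscimol and its ratio to baseline, and judge both against adjacent cortical units from the same session. No fixed threshold will be applied, since none has been validated.

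Confirmation. Where feasible, sessions will end with tetrodotoxin in VPM, starting from the mouse dose of 100 nL at 100 µM and checking coverage in the rat. Genuine afferents should cease firing.

Labels. Units meeting both the waveform and residual firing criteria will be putative afferents, upgraded to confirmed if VPM silencing stops them. Discordant units will stay unassigned, as they may be incompletely inhibited local cells. Position near layer 4 and a lower spike-count variance-to-mean ratio will count only as support. Adaptation curves will use the pre-drug trials.

Limits. These expectations come from mouse visual cortex, and findings from other laboratories are mixed. Species, area, dose, brain state and trajectory may all matter. We will therefore check suppression in our first confirmed afferents, and inspect fast-spiking cells separately, before interpreting sessions without thalamic silencing.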